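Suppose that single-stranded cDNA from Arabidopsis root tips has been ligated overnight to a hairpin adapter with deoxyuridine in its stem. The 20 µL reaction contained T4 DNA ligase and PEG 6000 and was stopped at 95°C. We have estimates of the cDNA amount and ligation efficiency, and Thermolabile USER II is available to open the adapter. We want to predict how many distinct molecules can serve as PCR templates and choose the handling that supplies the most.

A molecule becomes a good template only if it is ligated, survives handling and is opened. These successive fractions multiply:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Both candidate routes end with a column that removes adapter fragments, so only first recovery and cleavage differ.

Direct digestion has a first recovery of 1, but cleavage in the heated mixture is only around 0.1. Borrowing the near-complete cleavage of free adapter in ligation buffer would overstate this term about tenfold.

Purifying first gives a recovery near 0.9 and cleavage a little below that, for a product near 0.8. Cleanup therefore wins roughly eightfold, and would break even only if the column lost nearly nine tenths.

So dilute to 50 µL with water, purify on silica that retains short single strands, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate at 37°C for 15 minutes, and purify again.

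These estimates rest on model oligonucleotides, and trace samples may recover less well. Measure your own recovery with a product-sized oligonucleotide.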